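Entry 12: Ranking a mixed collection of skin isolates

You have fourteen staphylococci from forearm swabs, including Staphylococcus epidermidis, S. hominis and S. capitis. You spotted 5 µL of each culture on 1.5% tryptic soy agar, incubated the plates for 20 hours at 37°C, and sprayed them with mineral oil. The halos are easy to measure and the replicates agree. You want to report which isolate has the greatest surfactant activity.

**Problem:** Halos also reflect travel across agar. These species can make different phenol-soluble modulins, and poorly soluble ones may stay near the colony, so your most active colony could have a modest halo. Replication cannot correct this. The solubility explanation is unconfirmed and the error's frequency is unknown, so check every isolate with a second assay.

**Remedy:**

1. Grow matching sprayed and unsprayed sets from at least three independent cultures.
2. Vortex each unsprayed colony in 500 µL of sterile water for 10 seconds. Match optical densities if colony sizes differ.
3. Put 20 µL on flat Parafilm, photograph after one minute, and measure the diameter. Run water and 1% SDS alongside.
4. Calculate relative spreading as (sample − water) / (SDS − water), and plot it against halo width.

**Interpretation:** Rank by drops for activity recoverable from the colony and by halos for surface reach. Where they disagree, retest and report both values without averaging. Record an isolate as inactive only if both tests are negative. Neither measures peptide concentration, and water may extract very hydrophobic peptides incompletely.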